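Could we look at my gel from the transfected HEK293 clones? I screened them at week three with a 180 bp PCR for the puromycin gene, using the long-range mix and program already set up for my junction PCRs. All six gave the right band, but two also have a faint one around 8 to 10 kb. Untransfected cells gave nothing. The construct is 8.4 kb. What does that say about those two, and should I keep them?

Keep them. Those two most likely carry head-to-tail tandem copies of the construct, which are common in stable clones. Your long extension lets primers in neighbouring copies amplify one whole construct plus 180 bp, about 8.6 kb. Leftover circular plasmid gives the same band, but is less likely by week three unless it can replicate (an SV40 origin in 293T, for example).

- To tell these apart, retest after several passages or after exonuclease V treatment, which spares circles but destroys linear genomic DNA.
- If you need a single, precise insertion, prioritise the other four, but check both junctions and ddPCR copy number, since a missing band doesn't prove single copy.
- If you just need expression, choose on level and stability.

For routine screening, use Taq with a 15 second extension.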